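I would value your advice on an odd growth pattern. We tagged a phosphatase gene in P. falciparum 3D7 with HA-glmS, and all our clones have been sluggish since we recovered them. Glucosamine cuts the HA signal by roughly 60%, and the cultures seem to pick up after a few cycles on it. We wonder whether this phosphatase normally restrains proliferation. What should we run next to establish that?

First find out whether your clones overproduce it. The cassette can alter expression without glucosamine, and sluggish growth that improves on treatment fits relief of an excess. As a matter of arithmetic, removing 60% from 2.5 times normal lands exactly on normal.

Put unmodified 3D7 beside your clones, with and without glucosamine, for at least three biological replicates. Collect equivalent stages, since slow clones may lag at a fixed hour. Quantify the enzyme using an antibody to the phosphatase itself or targeted mass spectrometry, because 3D7 has no HA to detect.

From normalised values, obtain B by dividing untreated clone by untreated 3D7, and r by dividing treated clone by untreated clone. Their product, W, is the fraction of wild type left. Attach uncertainty to each, check r against your HA blots, and make sure 3D7 is indifferent to glucosamine. Record growth in every arm for three cycles or more.

High B, with growth recovering towards 3D7 as W approaches one, points to overexpression. Your hypothesis instead predicts that parasites with W well below one will outgrow 3D7.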